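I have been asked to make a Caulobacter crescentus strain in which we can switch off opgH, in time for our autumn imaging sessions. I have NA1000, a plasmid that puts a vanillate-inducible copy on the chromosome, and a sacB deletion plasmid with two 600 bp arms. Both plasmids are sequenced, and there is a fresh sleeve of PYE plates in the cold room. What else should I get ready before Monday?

I should pour M2G plates and do the whole build in that minimal medium with 0.5 mM vanillate, from electroporation recovery through integrant selection, outgrowth, sucrose counterselection and patching. The PYE sleeve can wait. Construction can fail on PYE even though the completed strain grows normally there with inducer. Its low osmolarity probably stresses cells with altered glucan synthesis, although that is unproven. Since the vulnerable step is unknown, I will make no exceptions, and I will budget three to five days per plating at 30°C.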